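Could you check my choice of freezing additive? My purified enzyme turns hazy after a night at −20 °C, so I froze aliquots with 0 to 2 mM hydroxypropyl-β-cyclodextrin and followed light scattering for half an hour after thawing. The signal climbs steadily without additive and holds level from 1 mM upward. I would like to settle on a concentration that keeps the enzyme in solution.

Most people would pick the lowest dose giving a level trace. However, damage precedes recording, and aggregates that have merely stopped growing also give steady scattering, even with nearly all the enzyme insoluble. Low doses help some proteins, so your recovery is unknown until measured.

Extend the series to about 100 mM. Thaw, ultracentrifuge, and calculate the precipitated fraction as 1 − A/A₀, where A is supernatant protein absorbance and A₀ is that of never-frozen enzyme. Choose the lowest dose where loss reaches zero, even if it is tens of times your present candidate.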